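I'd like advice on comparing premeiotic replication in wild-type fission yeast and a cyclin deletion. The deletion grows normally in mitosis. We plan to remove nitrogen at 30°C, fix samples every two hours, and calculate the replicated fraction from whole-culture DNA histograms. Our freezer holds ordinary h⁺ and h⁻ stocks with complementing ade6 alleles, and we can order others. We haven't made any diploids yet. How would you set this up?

With a cyclin mutant, most people would fear that sick cells will enter starvation badly, but normal mitotic growth makes that a minor concern.

I would think harder about your denominator, which assumes that every cell counted is able to respond. When the selection used to make a population doesn't enforce that ability, cells that never received the starting signal get scored alongside cells that received it and stalled. A pooled measurement cannot tell them apart.

Here the signal requires both mating types. Your freezer stocks invite selection by ade6 complementation, which ensures diploidy but leaves some cells expressing only one type, or mating, probably because mat1 continues to switch. Single-type cells should sit at 2C and look like a cyclin requirement. Mated or clumped cells add to the higher peaks and could conceal a real one. Nobody has a good figure for their share, so you can't subtract it.

Start instead from prototrophic mat1-P and mat1-M parents that both carry H1Δ17, which prevents switching. Link natMX to one mat1 allele and hphMX to the other, and introduce the cyclin deletion into both parents with a third marker. Mate on malt extract agar, then streak the next day onto yeast extract agar containing both antibiotics, so that growth demands both alleles. Make the wild type the same way, and use fresh colonies, since these diploids can enter meiosis when overgrown. Before the full time course, confirm that starved wild type sporulates within 24 hours without mating.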